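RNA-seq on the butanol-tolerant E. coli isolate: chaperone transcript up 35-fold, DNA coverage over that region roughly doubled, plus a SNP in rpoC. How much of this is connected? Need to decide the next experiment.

My best bet is that both contribute: the duplication gives about twofold, and the rpoC change drives much of the remaining 17-fold or so. The rpoC link is unproven, so I'd next revert that SNP in the isolate and introduce it into the ancestor.

Before building strains, use your existing data to weigh three explanations:

1. Regulation has changed globally. If other sigma 32 targets outside the duplication are also up, that fits an rpoC effect or greater protein-folding stress.

2. The duplication created a new promoter context. If only this operon is strongly raised, look for a junction or insertion sequence upstream, and test that fragment in a reporter.

3. The cultures differed. Unequal butanol exposure or growth phase can greatly change chaperone expression, so repeat any unmatched comparison.

Then compare the ancestor, isolate and both allele swaps, with and without a butanol concentration that all can grow in. Use at least three biological replicates, measuring growth and the transcript by RT-qPCR at matched mid-log density. Check copy number after editing, because tandem duplications readily collapse.

If expression follows the SNP, you have the connection. If it stays with the isolate's background, remove the duplication next. To learn whether the chaperone itself contributes to tolerance, use partial CRISPRi knockdown in the isolate, since deletion may be harmful or, for groESL, lethal.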